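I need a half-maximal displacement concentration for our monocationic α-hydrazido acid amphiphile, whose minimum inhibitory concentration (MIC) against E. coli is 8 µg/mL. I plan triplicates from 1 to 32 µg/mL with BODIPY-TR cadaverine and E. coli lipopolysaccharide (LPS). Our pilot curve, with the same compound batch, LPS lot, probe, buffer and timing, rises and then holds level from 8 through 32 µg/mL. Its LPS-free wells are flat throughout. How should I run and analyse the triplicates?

Most people would run the full dilution series and fit a saturating curve, and that is the right choice here. It goes wrong when fluorescence peaks near the MIC and then declines, as happens with amphiphiles of this class, so that high doses understate binding. Your pilot already covers every planned dose under the same conditions, with a stable plateau and a flat signal without LPS. You can use the whole range.

Prepare the triplicates just as you prepared the pilot, keeping its concentrations of LPS and probe and its incubation times. Read at 580 nm excitation and 620 nm emission. Convert each reading to a percentage with 100 × (F − F0)/(Fref − F0). Here F is the sample, F0 is LPS plus probe, and Fref is LPS plus probe with 60 µg/mL colistin.

Fit all the doses from 1 to 32 µg/mL, letting the data set the upper plateau. Report the concentration that gives half of that plateau, with its confidence interval, and give the plateau height relative to colistin.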